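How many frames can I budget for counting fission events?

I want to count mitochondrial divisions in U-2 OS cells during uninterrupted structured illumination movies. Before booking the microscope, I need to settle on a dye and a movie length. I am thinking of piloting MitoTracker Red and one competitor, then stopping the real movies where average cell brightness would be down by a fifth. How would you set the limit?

Set it from mean intensity within mitochondria, measured in every pilot frame and plotted beside cell brightness. Under this imaging, MitoTracker Red at 0.5 μM shows up in the endoplasmic reticulum of U-2 OS cells. That props up the cell average, which can favor the wrong dye and promise too many usable frames.

Try automatic thresholding, checking that it keeps faint mitochondria and rejects reticulum. Note stray labeling and swelling separately. If the curves split, select your dye by the mitochondrial curve and budget up to its 20% loss point.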